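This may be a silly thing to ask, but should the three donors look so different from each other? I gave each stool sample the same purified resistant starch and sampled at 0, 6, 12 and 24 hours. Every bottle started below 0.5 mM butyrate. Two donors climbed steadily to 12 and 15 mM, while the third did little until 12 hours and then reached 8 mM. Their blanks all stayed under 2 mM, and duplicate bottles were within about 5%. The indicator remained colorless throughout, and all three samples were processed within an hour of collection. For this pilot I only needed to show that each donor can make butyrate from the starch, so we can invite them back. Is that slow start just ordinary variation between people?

Yes, that is ordinary variation between people, and your pilot has shown what you needed. All three donors made butyrate well above their blanks, with close duplicates, so I would invite them all back.

Resistant starch often brings out differences like this. It depends on a fairly small group of primary degraders, such as Ruminococcus bromii and certain bifidobacteria, and much of the butyrate comes from other organisms feeding on what they release. A donor who starts with fewer of either group can take hours longer to get going. Your prompt processing and colorless indicator give no reason to suspect a handling problem, and there is no need to repeat the pilot.

For the main study, keep the early time points and consider adding 48 hours, because the third donor may still have been climbing at 24. Their 8 mM could reflect a later start rather than a lower capacity. Compare treatments within each donor, using that donor's own blank, and plot the individual curves so that averaging doesn't hide the lag.

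When you book the return visits, ask everyone to keep to their usual diet and tell you about any antibiotics taken in the meantime. A slow responder is useful to have, since it makes your panel more representative.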